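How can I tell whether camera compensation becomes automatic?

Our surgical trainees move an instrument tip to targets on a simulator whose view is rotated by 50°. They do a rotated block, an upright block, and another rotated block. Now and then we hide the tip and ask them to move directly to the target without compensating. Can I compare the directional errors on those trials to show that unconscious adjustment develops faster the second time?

A deliberate correction comes back almost immediately when someone meets a familiar rotation, and people may not fully suspend it on command. Your hidden-tip difference therefore contains the unconscious change plus some fraction of the extra aiming. It could be positive while unconscious adjustment is unchanged or weaker.

Remove the need to switch. Let trainees always try to hit the target, but have them indicate their intended movement direction before every attempt in both rotated blocks. Actual direction minus reported direction estimates implicit adaptation. Back this up with about ten cycles through the targets at each block's end, with the tip hidden and trainees aiming straight. Keep the preceding pauses equal.

Make the upright block at least as long as the rotated one, and check for rebound after a minute's rest. Upright practice itself weakens later adaptation, so compare any reduction with trainees who get matching upright practice before their first rotation.

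Carryover of aiming is inferred from conflicting measures, and tasks vary. Cross-check with a version where trainees knowingly ignore a tip locked to an off-target path.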